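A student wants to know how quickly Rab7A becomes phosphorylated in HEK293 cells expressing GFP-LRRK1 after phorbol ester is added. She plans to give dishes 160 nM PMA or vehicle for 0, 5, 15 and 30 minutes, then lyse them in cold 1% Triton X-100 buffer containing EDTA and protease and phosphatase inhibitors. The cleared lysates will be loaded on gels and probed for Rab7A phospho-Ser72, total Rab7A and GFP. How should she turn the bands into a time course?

The calculation follows from where and when the phosphate is attached.

1. A phospho-Rab7A band can come from a reaction in living cells or from a reaction run later with isolated enzyme. In the second case, detergent matters to activity. GFP-LRRK1 immunoprecipitated from HEK293 cells is less active after preparation in 1% Triton than in 0.3% CHAPS or 1% digitonin, despite similar recovery, so such assays call for CHAPS lysis and Triton-free washes.

2. This student loads the lysates themselves. The phosphate she detects was attached before the cells met any detergent, and LRRK1 has no further work to do. Its activity after extraction therefore does not enter her measurement.

3. Her buffer needs to preserve that phosphorylation and extract Rab7A. EDTA binds the magnesium that kinases require, and the phosphatase inhibitors protect the phosphate. Triton extracts about twice as much total and phosphorylated Rab7A from these cells as CHAPS or digitonin, so it serves her well. That difference also means raw bands should only be compared within one detergent.

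4. Let R be the Rab7A loaded and f the fraction phosphorylated at harvest. Within the linear range, the background-subtracted phospho signal is P = a × f × R, and the total signal is T = b × R, where a and b are detection constants.

5. Dividing gives P/T = (a/b) × f, which removes differences in loading.

6. For samples blotted together, dividing the PMA sample's P/T by that of its time-matched vehicle control cancels a/b. What remains is the fold change in cellular Rab7A phosphorylation. The GFP band shows whether the dishes expressed comparable amounts of kinase.

She should lyse every dish in her Triton buffer as intended and plot that fold change against time.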